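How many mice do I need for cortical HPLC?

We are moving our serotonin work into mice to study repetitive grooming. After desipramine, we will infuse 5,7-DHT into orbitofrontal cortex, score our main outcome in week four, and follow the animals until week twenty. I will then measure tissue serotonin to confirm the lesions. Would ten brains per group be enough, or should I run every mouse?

Change the collection date before choosing the number. Local infusion largely spares the raphe cell bodies, so cortical serotonin can come back. In rats, an orbitofrontal loss of around 80% at three weeks can be gone by about three months. If mice behave similarly, no number of week-twenty brains will show what was missing in week four.

The rat evidence is limited and its timing may not transfer, so pilot your dose with early and late collections. Then operate on a separate set of mice, with identical infusions and their own shams, and collect them when week-four scoring starts.

Each group needs about 16 × (SD/difference)² + 1 mice for 80% power at a two-sided alpha of 0.05. If your pilot suggested a 60-point deficit and a 30-point SD, that would mean five, plus spares. Compare raw serotonin, noradrenaline and dopamine concentrations with shams in both target and neighboring cortex.

This validates your procedure, though not each grooming mouse. Keep animals whose final serotonin is normal, and add a later collection if you want to claim sustained depletion.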